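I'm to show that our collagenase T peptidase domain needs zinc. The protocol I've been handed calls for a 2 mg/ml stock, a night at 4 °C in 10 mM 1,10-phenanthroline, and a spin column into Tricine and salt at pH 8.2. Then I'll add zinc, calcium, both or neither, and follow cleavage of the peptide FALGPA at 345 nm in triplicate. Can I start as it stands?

The whole argument depends on a round trip: I take something out and expect the protein to work when I put it back. But a reagent can be good at removal and still leave its target altered. Selectivity tells me what it takes, and nothing about the condition of what remains.

Phenanthroline was presumably picked because it spares calcium. Yet in this domain, an overnight treatment can cost about half the activity for good, possibly because it grabs zinc inside the active site and distorts the ligands. My four tubes would then read alike, and a zinc enzyme would appear indifferent to zinc.

So I can't treat chelators as interchangeable. Inactivation by EDTA can be reversed, provided zinc and calcium go back together. Other labs' results are mixed, so I'll keep a small phenanthroline arm to check the difference on our preparation.

My main arm will be 10 mM EDTA overnight at 4 °C, beside a mock. After desalting, each gets no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes in the cold, and I'll normalize to mock with both. I should expect plenty of activity to survive stripping, little gain from either metal alone, and a roughly fourfold rise with the pair.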